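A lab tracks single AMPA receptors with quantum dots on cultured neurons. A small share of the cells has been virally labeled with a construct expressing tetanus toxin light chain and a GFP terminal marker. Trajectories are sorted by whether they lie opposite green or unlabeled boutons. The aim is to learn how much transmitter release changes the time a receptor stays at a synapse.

Infected cells express varying amounts of construct. Visible fluorescence requires plenty, while enzymatic VAMP2 cleavage requires little, so some fraction f of unlabeled boutons may be silent under any cutoff. Let mean dwell times be S at silent synapses and A at active ones. Unlabeled synapses average fS + (1 − f)A, making the measured difference (1 − f)(S − A). Recovering S − A calls for controls with f = 0. Therefore, compare green boutons with green boutons in sister cultures given an equally sparse reporter-only infection. Typical f is poorly known, so check it by staining for uncleaved VAMP2.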